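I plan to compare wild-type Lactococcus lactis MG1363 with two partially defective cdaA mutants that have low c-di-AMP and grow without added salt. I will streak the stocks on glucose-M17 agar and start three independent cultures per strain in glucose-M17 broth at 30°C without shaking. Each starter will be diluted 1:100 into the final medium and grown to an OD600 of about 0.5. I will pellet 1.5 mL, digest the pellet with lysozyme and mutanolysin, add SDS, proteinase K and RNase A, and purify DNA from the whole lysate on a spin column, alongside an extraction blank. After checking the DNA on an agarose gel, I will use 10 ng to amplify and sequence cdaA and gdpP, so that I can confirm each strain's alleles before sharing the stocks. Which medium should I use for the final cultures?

Low c-di-AMP lets potassium and compatible solutes accumulate, so a rich medium like glucose-M17 could stress these mutants and favour suppressors. That would argue for salt if they needed osmotic support. Mine are only partially defective and grow without it, though, and all I need from them is a DNA sequence. Changes in turgor or nucleotide levels won't affect that readout unless they change which cells take over.

There is little opportunity for a takeover in the final culture. A starter at an OD600 of 2 to 3, diluted 1:100, reaches 0.5 in four or five doublings. A revertant starting at one cell in a thousand and growing twice as fast would reach only about two or three percent, too little to change a consensus base call. Most of the generations occur earlier, in the colony and starter, so changing the last medium would offer little protection. An early event should show up as disagreement among my three independent cultures, and I am already reading both cdaA and gdpP. Suppressors elsewhere would go unseen in any medium, but my claim is only about these two genes.

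Fragile mutants might lyse and cost me some DNA. However, 1.5 mL at this density should hold several hundred million cells, and a 2.5 Mb chromosome weighs nearly 3 fg, giving roughly a microgram or more. Even if I lost ninety percent, I would have around ten times what one PCR needs. Lysis during digestion loses nothing, because the whole lysate goes onto the column. Nor do I need glycine to weaken the walls, since lysozyme and mutanolysin followed by SDS should open exponential cells well enough.

Any DNA carried over from the medium's yeast or meat extracts should be negligible beside the pellet's, and is unlikely to match my primers. Pelleting and column washing should remove inhibitors, while the blank covers contamination during extraction.

I am confident that a special medium would gain me nothing here. I will use ordinary glucose-M17 without added salt for the final cultures, just as for the starters.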